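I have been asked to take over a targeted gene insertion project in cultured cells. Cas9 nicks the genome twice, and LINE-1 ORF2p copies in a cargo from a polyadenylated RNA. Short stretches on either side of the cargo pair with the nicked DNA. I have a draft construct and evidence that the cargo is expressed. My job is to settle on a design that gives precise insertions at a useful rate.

Expression cannot tell me where copying began. ORF2p prefers poly(A) and extends mismatched primers, so the first strand can apparently start on the tail. A 13 nt primer binding site might leave only half the reads at that junction clean, even with the other end above 95%.

I will start both sites near 30 nt, hoping for roughly 80% clean at similar efficiency, and avoid 50 nt, which can lower yield. The evidence is narrow, so I will measure insertion rate and, separately for each junction, divide indel-free reads by all quality-passing reads.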